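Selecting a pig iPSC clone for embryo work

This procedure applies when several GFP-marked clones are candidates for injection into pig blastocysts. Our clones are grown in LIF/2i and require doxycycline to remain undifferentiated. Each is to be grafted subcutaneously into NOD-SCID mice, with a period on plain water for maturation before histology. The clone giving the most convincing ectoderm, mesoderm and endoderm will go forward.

The doxycycline requirement is the detail to notice. Tumors from dependent pig cells can shrink within days of withdrawal, even after prolonged induction, though this is known only anecdotally and in one line.

1. Inject 1.5 million cells per mouse and include spares, because only about half may develop tumors.
2. Supply 2 mg/mL doxycycline in the water for about seven weeks to establish the grafts.
3. Switch half of each clone's tumor-bearing mice to plain water and measure all tumors daily, since diameter can halve in a week.
4. Harvest shrinking tumors within that week, while there is tissue to score. Stable or growing ones can wait.
5. Examine both groups by lineage staining and histology, because withdrawal is unnecessary if all three layers form on the drug.

Why would an established tumor shrink? The cause is unknown. The cells may still need their reprogramming transgenes after engraftment, as they do in the dish. Whatever the explanation, advance the clone with the clearest three lineages in GFP-positive tissue collected on this schedule.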